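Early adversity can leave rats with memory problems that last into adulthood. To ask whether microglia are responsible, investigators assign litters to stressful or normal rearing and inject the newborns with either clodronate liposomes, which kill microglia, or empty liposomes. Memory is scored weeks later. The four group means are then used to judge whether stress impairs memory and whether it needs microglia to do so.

Include saline-injected and uninjected pups under both rearing conditions. Empty liposomes can themselves alter newborn microglia, so with liposome groups alone, clodronate may prevent a deficit that the experiment helped create. For each treatment and sex, subtract the normally reared mean from the stressed mean, then compare these differences using interaction contrasts with confidence intervals. Similar deficits in all three controls, reduced by clodronate, support microglial involvement in stress alone. A deficit confined to empty liposomes suggests that stress needed a second challenge. That possibility remains unproven, and these groups test it.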